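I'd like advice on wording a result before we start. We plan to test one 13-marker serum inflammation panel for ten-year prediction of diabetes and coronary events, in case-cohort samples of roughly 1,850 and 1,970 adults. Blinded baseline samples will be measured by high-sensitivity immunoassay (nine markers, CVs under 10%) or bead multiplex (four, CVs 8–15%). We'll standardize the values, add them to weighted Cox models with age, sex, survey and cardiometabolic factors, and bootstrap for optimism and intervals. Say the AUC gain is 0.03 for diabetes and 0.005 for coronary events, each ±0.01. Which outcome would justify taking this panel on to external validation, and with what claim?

Taking ±0.01 as the 95% interval, I get a gain of 0.02 to 0.04 for diabetes and −0.005 to 0.015 for coronary events. The first is a respectable increment over a model that already contains the main risk factors, while the second is compatible with nothing or very little.

My first worry is that 13 extra predictors could manufacture a gain through overfitting. But the panel is fixed in advance, the samples are substantial and the estimates will be corrected for optimism. Provided the bootstrap repeats the whole fitting process and respects the case-cohort weights, residual optimism should be far below 0.03.

Could assay noise be hiding a coronary benefit? CVs of 8–15% are generally small beside the severalfold differences between people in these markers, so I would expect only slight attenuation. The same assays serve both outcomes, which makes this a poor explanation for the contrast.

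I also wonder what the diabetes gain is measured against. If the cardiometabolic factors exclude glucose and HbA1c, the panel may partly be standing in for early dysglycaemia, and adding either could shrink the gain appreciably. That leaves the stated comparison valid, but means the claim must name the reference variables and the validation should include a glycaemic comparator.

I would take the panel forward for diabetes, with its coefficients and standardization fixed. My wording would be: "Adding 13 inflammation markers to a model containing age, sex, survey and [named factors] modestly improved ten-year discrimination of incident diabetes in internal validation (optimism-corrected AUC gain 0.03, 95% CI 0.02 to 0.04). There was no clear improvement for coronary events (0.005, −0.005 to 0.015)." The coronary result would not justify its own validation effort, and I would leave claims of clinical usefulness until external calibration and net benefit have been assessed.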